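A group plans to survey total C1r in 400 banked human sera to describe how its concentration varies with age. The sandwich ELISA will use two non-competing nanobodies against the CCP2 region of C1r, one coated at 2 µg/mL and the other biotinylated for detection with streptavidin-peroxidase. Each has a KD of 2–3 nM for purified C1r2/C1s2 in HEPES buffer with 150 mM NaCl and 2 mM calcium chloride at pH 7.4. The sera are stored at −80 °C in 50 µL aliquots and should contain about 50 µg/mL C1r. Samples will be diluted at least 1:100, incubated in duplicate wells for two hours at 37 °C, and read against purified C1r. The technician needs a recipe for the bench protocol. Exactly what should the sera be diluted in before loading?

The obvious choice is your HEPES, salt and calcium buffer with a blocker, since both nanobodies bind well in it. However, those affinities were measured on C1r2/C1s2, your standard is C1r alone, and most serum C1r sits in the C1 complex with C1q. Calcium preserves that assembly, in which the C1q stalks might restrict access to CCP2. That is an inferred risk, but it could make your readings depend on complex assembly as well as concentration.

Dilution and two hours at 37 °C may loosen C1, but you cannot count on complete or equal dissociation across sera. The nanobodies' failure to compete with each other also says nothing about obstruction by C1q.

High salt can release C1q, but it might weaken nanobody binding and would leave C1r attached to C1s. EDTA disrupts the calcium-dependent contacts with both partners, releasing C1r dimers that resemble your standard. Could removing calcium destroy the epitopes? That is unlikely, because the calcium sites lie in the CUB and EGF domains rather than CCP2. Could serum overwhelm the EDTA? At 1:100 it contributes about 2.5 mM ÷ 100 = 0.025 mM calcium, so 10 mM is ample. Released C1r might activate and bind C1 inhibitor, but that occurs at the protease domain and should leave CCP2 available.

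I would dilute the sera in 20 mM HEPES, 150 mM NaCl, 10 mM EDTA, 1% (w/v) BSA and 0.05% (v/v) Tween 20, adjusted to pH 7.4 after adding the EDTA, with no added calcium. Add 5 µL serum to 495 µL diluent and leave it for 30 minutes at room temperature before loading. Use the same diluent for standards, blanks and any further dilution.

Before committing all 400 samples, run serial dilutions of a few younger and older donors' sera beside the standard, to check that the curves are parallel and choose a dilution within range.

I expect this to measure total C1r more faithfully than the calcium buffer. I am fairly confident in the recipe, though unsure how much C1q would actually have masked these particular epitopes.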